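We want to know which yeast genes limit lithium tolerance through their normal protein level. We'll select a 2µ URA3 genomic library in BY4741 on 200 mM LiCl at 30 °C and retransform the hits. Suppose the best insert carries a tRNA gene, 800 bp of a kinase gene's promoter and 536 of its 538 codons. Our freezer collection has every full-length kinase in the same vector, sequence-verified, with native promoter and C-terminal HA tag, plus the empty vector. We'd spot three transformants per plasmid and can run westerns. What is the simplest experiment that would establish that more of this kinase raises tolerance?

The tempting shortcut is to pull the matching kinase from the freezer and spot it against empty vector. That would remove the tRNA gene, which could itself affect tolerance at high copy. Retransformation deals with host mutations, and three transformants should cover ordinary variation in 2µ copy number. The 800 bp of promoter is ample for most yeast genes, so expression is not our main doubt.

The two missing codons look trivial, but they mean our hit also lacks its stop codon and must run on into vector sequence. We have therefore selected a protein with an altered C terminus. A yeast kinase of 538 residues brings Yck1 to mind, and its last two residues are the cysteines whose palmitoylation anchors it to the plasma membrane. We are inferring that identity from length, and a glance at the sequence will settle it. If it holds, the hit probably encodes a mislocalised kinase, and tolerance could come from activity in a new place instead of from more normal protein.

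Our freezer clone changes that same end. It restores the missing residues but puts an HA tag after them, which may disturb modification or targeting. If it conferred tolerance, we could be looking at two versions of the same abnormality, and if it failed, the tag could be responsible. A western would show that tagged protein accumulates without telling us whether it behaves like the native kinase. Since our question concerns normal protein level, neither outcome would close it.

We'll make one new plasmid in the same vector, carrying the complete untagged gene with its own promoter, stop codon and terminator, sequence-verified and free of the tRNA gene. We'll spot three transformants beside empty vector and the original hit, with and without 200 mM LiCl. Better growth specifically on lithium would establish the dosage effect. We can't predict that result confidently, but we are fairly sure that this small cloning job is needed to make it interpretable.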